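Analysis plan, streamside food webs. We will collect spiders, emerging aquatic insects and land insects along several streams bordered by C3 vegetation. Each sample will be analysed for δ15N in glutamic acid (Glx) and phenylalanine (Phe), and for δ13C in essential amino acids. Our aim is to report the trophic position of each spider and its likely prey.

Spiders and insects will receive different equations. Spiders appear to widen the Glx−Phe difference by only about 1.9‰, against the usual 7.6‰, so the standard equation would place them about 0.75 levels too low.

1. We will estimate each animal's algal protein fraction, f, from essential amino acid δ13C, counting litter as terrestrial. Its baseline is β = 3.4f − 8.4(1 − f).
2. For spiders, we will count their own step separately: TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89)/7.64.
3. For insects, we will use TP = 1 + (δ15N_Glx − δ15N_Phe − β)/7.64, without forcing presumed herbivores to equal 2.
4. We will propagate errors in f and the measurements, with standard deviations of 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

Because evidence for the spider constant is limited, we will subtract the lowest prey's Glx−Phe difference from the spiders' within each energy channel. This gives a noisy upper bound on spider enrichment.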